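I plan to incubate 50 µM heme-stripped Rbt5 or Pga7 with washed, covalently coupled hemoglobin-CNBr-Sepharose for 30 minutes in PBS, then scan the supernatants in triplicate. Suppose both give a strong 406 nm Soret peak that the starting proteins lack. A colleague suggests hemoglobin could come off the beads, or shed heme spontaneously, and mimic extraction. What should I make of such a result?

The size of the peak sets how much material an artefact must supply. With a rough Soret coefficient of 100–150 per mM per cm, an absorbance of 1 represents 7–10 µM bound heme, well within the capacity of 50 µM protein. Beads carrying roughly 5 mg/mL hemoglobin hold about 300 µM heme, or 60 µM in a 20% slurry.

Leaked methemoglobin would absorb at almost the same wavelength, but over a tenth of that load would have to detach in 30 minutes. The covalent linkage leaks far more slowly. Uncoupled dimers can escape from tethered tetramers, but thorough washing removes much of that pool. Leakage is therefore more likely to give a small background than a strong peak.

Spontaneously shed heme would not by itself give this spectrum. Free hemin in PBS aggregates and has a weaker, broad band around 365–390 nm, and without an acceptor, globin rebinds nearly all of it. A sharp 406 nm peak indicates protein-bound heme. However, methemoglobin releases heme on a timescale of tens of minutes to hours, depending on subunit and temperature, so a tight-binding acceptor could trap an appreciable amount during the incubation. That would still be real transfer to Rbt5 or Pga7, although it would not require them to pull heme out by direct contact.

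The result should be read as good evidence that both proteins acquire heme from hemoglobin and hold it in solution. A parallel incubation of beads with PBS alone should give little Soret signal, and a gel of the supernatants should show little 16 kDa globin, which would answer the leakage objection. A stronger claim that the proteins accelerate heme release needs a time course against a passive trap such as apomyoglobin, or a comparison with the beads held behind a dialysis membrane.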